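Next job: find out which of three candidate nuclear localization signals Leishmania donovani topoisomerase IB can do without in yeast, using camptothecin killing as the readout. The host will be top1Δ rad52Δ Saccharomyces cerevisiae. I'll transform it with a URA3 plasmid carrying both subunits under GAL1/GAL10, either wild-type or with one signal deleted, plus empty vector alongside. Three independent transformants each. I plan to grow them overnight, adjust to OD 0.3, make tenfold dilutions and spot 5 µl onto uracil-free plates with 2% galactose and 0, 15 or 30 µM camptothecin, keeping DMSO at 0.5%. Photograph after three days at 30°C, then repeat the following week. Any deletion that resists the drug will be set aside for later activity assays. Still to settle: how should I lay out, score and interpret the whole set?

Camptothecin kills by trapping active topoisomerase on nuclear DNA, so killing requires both subunits to be expressed, assembled and imported. Without nuclear activity, this top1Δ host should grow like the empty-vector control.

Induction alone could slow rad52Δ cells and resemble drug sensitivity. However, the drug-free galactose plate reveals that directly, and it would spoil scoring only if growth were too poor to show further loss, which is unlikely with a normally religating enzyme. A deletion could also give resistance by damaging folding or catalysis, but resistant constructs are already reserved for follow-up.

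The design therefore works. Pregrow in uracil-free raffinose medium, and spot empty vector, wild type and all three deletions on every plate, using one plate set per transformant series. Score the last dilution that grows against the same strain without drug. Empty vector should be essentially unaffected, while wild type should lose several dilution steps. A deletion killed like wild type identifies a signal that is individually dispensable in yeast, although the signals may be redundant. Intermediate killing indicates partial function. Resistance shows that the region matters, but implicates import only if the protein proves to be expressed, active and mislocalized.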